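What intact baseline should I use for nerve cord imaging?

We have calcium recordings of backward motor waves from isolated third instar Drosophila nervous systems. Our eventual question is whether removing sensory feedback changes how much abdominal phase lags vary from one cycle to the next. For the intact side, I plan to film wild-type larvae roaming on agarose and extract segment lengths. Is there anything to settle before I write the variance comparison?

Best answer: Settle how you will get consecutive cycles, since roaming larvae rarely exceed two backward waves in a row. Encircle the thorax with one dental floss filament, tie it snugly without cutting, and leave it there for filming. Expect bouts of 3–10 waves, and keep the straight ones. Average abdominal lags in tied animals are not detectably different from those in isolated preparations, although that rests on limited evidence and does not establish equal variability. The tie is itself a sensory input, so call your baseline constriction-induced and check whether variability changes with tightness.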